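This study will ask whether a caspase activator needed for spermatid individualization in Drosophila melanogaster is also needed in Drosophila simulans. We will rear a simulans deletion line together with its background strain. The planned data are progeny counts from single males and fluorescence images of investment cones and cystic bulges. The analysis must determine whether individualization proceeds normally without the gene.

The customary analysis would accept offspring, synchronized cones and large bulges as proof of normality, but all three can accompany defects in about half the cysts. That combination is known from a single melanogaster mutant. Its frequency is unknown, and we will have to check simulans directly. Any conclusion that the gene is unnecessary will therefore depend on electron microscopy.

**Screening.** We will label cones with phalloidin and bulges with active DRICE staining, checking the reagents in the background strain. Where DRICE signal is absent, we will outline bulges with the axonemal antibody AXO49, since they may still be present. Scattered cones and small or missing bulges and waste bags will indicate a defect. A clean screen will settle nothing.

**Sampling.** We will section at least two to three testes per genotype, processed in parallel. Males will be two to four days old and raised at 25°C. These conditions work in melanogaster, and we will confirm that they provide mature cysts here.

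**Eligible cysts.** Only central cysts with differentiated mitochondrial derivatives will count, because immature spermatids normally share cytoplasm. A delayed cyst, or one cut ahead of its cones, can meet these criteria and resemble a failure. The background strain will be scored by identical rules to supply the baseline.

**Outcomes.** We will first record whether every spermatid in a cyst has its own membrane, confirming the expected 64 spermatids in controls. We will record cytoplasm removal separately, because enclosed spermatids can keep large fingers of cytoplasm. Progeny counts will replace neither outcome.

**Reporting.** Without sections, a line that passes the screen and breeds will be described only as fertile with normal-looking cones. If neither fault clearly exceeds baseline, we will give the counts and state that no large defect was detected, noting that excluding a small one needs more males. If either does, we will report a defect however well the males breed.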